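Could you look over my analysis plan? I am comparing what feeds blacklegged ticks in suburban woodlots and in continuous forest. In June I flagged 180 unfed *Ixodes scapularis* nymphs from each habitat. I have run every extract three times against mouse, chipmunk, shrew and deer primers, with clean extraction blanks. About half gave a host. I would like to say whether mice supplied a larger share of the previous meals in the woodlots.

Most people would first assign each detected host to the previous meal and compare the habitats, and that is right for your samples.

That reading breaks down in questing adults. They have fed twice, and DNA from the larval meal can remain through both molts, so even one clear host cannot be tied to a stage. Laboratories report mixed results on this, and you should test adults of known feeding history if you ever add that stage. Your ticks are unfed nymphs, so the larval meal is the only one they have had.

Count each host once per tick. Within each habitat, divide mouse detections by all host detections, leaving ticks with no result out of the denominator. Compare the two shares with confidence intervals, allowing for ticks that came from the same site. If a nymph shows more than one host, investigate contamination or interrupted feeding.

Describe the outcome as the mouse share of detected larval meals, and give each habitat's detection rate alongside it. No adjustment for an earlier meal is needed.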